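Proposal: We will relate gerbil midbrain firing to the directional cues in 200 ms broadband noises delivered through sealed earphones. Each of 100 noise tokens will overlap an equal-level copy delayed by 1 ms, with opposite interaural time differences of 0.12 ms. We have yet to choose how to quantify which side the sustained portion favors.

Review: The quantity to be summarized fluctuates along with signal amplitude. In such cases, a detector that prefers certain moments can register a bias where a plain average shows none.

Here long-term phase would look neutral, so lead-biased firing might be credited to echo suppression when it could reflect selective sampling. Substituting one band's level difference could also mislead.

In humans, level differences favor the lag when they agree across frequency. When they alternate, as here, the lead wins, aided by the overlap, probably through emphasis on rising envelopes. For gerbil neurons at this time difference, that remains a hypothesis, and narrowly tuned cells may follow local levels.

Calculate level differences across the whole spectrum. Then, in each band and ear, standardize the envelope slope to z, and weight instantaneous time differences by the product of both ears' 1/(1+exp(−z)). In pilot recordings, test whether weighted timing predicts firing better than unweighted timing, allowing for each cell's local level difference.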